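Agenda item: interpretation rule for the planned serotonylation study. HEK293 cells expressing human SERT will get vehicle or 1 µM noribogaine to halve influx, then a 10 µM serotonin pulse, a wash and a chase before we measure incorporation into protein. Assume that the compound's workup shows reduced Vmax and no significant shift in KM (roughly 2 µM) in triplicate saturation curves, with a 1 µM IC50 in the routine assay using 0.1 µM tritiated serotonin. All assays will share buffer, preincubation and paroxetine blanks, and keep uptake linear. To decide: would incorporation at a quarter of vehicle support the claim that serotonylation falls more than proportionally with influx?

A transporter in the routine assay sees 0.1 µM serotonin against a KM of 2 µM. It runs at about 5% of capacity and spends most of its time facing outward, awaiting substrate. When the 10 µM pulse arrives, it runs at about 83% of capacity and passes much more often through inward-facing states. Noribogaine, like ibogaine, favours an inward-facing conformation, so the pulse may make the transporter more susceptible than it was when the IC50 was measured.

Reduced Vmax with a truly unchanged KM would imply equal fractional inhibition at both concentrations. However, a nonsignificant shift in triplicate curves does not establish equality, especially when the inhibited curve has little signal. Suppose 1 µM drug lowers Vmax to 23% and KM to 0.85 µM. Uptake at 0.1 µM is then about half of vehicle, exactly as the routine assay reports, while uptake at 10 µM is about a quarter. Incorporation at a quarter would be entirely proportional. Precise curves could exclude that KM shift, but the stated lack of significance does not, and a smaller shift would still explain part of the apparent excess.

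Shared buffer and preincubation remove differences in ions and drug exposure before the pulse. Paroxetine blanks account for entry outside SERT, and linear uptake excludes distortion from approaching a plateau. None of these makes the transporter occupy the same states at two substrate concentrations a hundredfold apart.

After entry, serotonin can be metabolised, leak out during the wash and chase, or become attached to protein. Those fates might produce a real nonlinearity, but identifying one requires knowing how much entered in the first place.

The proposed rule should therefore be replaced by a comparison with influx measured in parallel wells at 10 µM serotonin, with and without 1 µM noribogaine, over the actual pulse. If influx remains near half and incorporation is a quarter, with uncertainty excluding equal fractions, the claim is supported under these conditions. If influx also falls to about a quarter, report the result as proportional.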